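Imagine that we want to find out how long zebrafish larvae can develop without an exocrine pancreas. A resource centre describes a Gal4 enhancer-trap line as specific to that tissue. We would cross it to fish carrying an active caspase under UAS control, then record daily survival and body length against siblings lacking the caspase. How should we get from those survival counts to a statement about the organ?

Start with what produces a death. The caspase can kill cells wherever the driver is active, so survival reflects the loss of the pancreas together with any other cells affected. The count alone cannot separate those contributions.

Drosophila shows how far a description can mislead. The salivary gland drivers AB1-, C147-, T155- and 34B-Gal4 leave no larvae alive with UAS-hid. Yet the third-chromosome hsp70-Gal4 line, given no heat shock, yields larvae without detectable glands that can pupariate. My own view is that the four lethal drivers also act in tissues the animal cannot spare. The fly remedy may have no counterpart in fish, but the reasoning gives us two checks.

First, we need the driver's full pattern. Dead cells stop reporting, so cross it to a fluorescent reporter alone and inspect whole larvae daily. Second, we need evidence of ablation in living animals, so combine driver, caspase and reporter, confirm pancreas loss and count survivors.

We will adopt the line if both checks pass. If every larva dies, we will try an independent driver before calling the pancreas essential.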